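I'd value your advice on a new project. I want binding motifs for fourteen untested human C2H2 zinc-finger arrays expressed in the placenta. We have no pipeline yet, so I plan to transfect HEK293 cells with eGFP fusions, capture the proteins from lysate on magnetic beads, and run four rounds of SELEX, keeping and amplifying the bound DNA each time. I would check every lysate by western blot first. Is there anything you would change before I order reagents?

Make the proteins in wheat germ extract. In bead SELEX, human C2H2 arrays made that way give a motif about half the time, whereas HEK293 lysate manages less than one time in five. Your blot won't warn you, because failed preparations often look perfectly good.

Express N-terminal eGFP fusions in TNT SP6 high-yield wheat germ extract, budgeting 5 µL per selection per cycle, or 20 µL for your four rounds. Capture them with anti-GFP antibody ab290 on Protein G Mag Sepharose Xtra, using 1 µL of slurry per selection. Include duplicates and an eGFP-only well. Accept motifs that reproduce, and confirm them by another assay where you can.

*"How much can I count on that, and what about the ones that still give nothing?"*

Expect around half to fail. The extract is probably responsible for the advantage, although constructs, beads and washes could account for some or all of it. A blank therefore doesn't show that a protein cannot bind DNA. Start all fourteen in wheat germ, retry the blanks in lysate, and list any that fail twice as unresolved.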